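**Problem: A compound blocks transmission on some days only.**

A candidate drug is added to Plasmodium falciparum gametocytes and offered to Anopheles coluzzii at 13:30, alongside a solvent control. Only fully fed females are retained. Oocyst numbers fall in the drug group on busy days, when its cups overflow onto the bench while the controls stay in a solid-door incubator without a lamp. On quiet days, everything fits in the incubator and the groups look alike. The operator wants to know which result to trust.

Anopheles coluzzii kept dark from a few hours before an infectious meal until the next morning become infected more often, and carry more oocysts, than normally lit mosquitoes. This happens at the same feeding hour and with similar meal sizes, so simultaneous feeding and keeping only engorged females do not rule it out.

**Likely cause:** Bench cups received light while controls did not, which can mimic blocking. Trust the days with shared housing. The other days confound drug with location and cannot be corrected reliably.

**Remedy:** Give all cups three hours of darkness before feeding, foil during feeding, and about 18 hours in identical opaque containers afterwards. Then restore the 12:12 cycle. Cover the whole period, because nobody knows which part matters most. If you need two locations, put drug and control cups in each, and check temperature and humidity inside the containers.

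**Confirmation:** Look for controls with at least 50% prevalence and five oocysts per midgut, then recalculate efficacy for both measures. The lighting evidence comes from one laboratory, so gauge it locally by splitting several feeds between dark and lit cups.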